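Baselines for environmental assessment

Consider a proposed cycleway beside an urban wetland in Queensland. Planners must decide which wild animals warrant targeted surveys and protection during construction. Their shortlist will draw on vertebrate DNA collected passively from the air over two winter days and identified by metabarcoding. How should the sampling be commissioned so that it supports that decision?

An undetected animal may go unprotected, and detection depends on collector and kit together. Under these conditions, paraffin gauze, though invitingly sticky, gives only about half the taxa with its best kit, Zymo Quick-DNA, that larger, differently mounted dry cotton gives with DNeasy Blood & Tissue. Cotton extracted with Zymo keeps little of that lead. Whether coating or collector geometry is responsible remains unsettled. Planners should treat any list as incomplete, and commission cotton with Blood & Tissue, both Mamm02 and V12S-U primers, and more than twelve collectors wherever feasible.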